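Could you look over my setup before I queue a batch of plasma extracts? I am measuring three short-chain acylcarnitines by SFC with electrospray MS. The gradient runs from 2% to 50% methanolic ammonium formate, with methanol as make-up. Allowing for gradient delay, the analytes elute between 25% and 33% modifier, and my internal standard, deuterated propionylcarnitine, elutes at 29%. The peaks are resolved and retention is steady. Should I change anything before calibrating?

Keep your gradient and go ahead with normal internal-standard calibration.

A 2% start becomes a concern in SFC-MS when a peak you rely on emerges while the eluent is still nearly all CO2. The electrospray can pulse there, and an internal standard caught in that stretch passes its erratic area into every result. Yours arrives at 29% modifier, among the analytes, and nothing you quantify appears before 25%. A higher start might save time, but you have no early peak to protect.

Set up the batch like this.

1. Prepare calibrators spanning the expected concentrations, with the same amount of labelled standard as the samples.
2. Run about six injections of spiked plasma extract as your routine suitability test, looking at both raw areas and ratios.
3. Fit the analyte-to-standard area ratio against concentration for each acylcarnitine.
4. Randomise the samples, and place blanks and quality controls through the queue.

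As in any plasma assay, check matrix effects, particularly for the two analytes without their own labelled form. If the controls pass, report the concentrations from those curves.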